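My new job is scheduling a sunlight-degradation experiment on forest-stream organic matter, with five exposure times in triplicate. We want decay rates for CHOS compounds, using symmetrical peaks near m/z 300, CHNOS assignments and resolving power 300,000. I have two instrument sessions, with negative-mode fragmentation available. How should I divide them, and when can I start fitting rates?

Every rate assumes that one position in a mixture's spectrum belongs to one composition. Coinciding species add together, inflating the one I'm watching. Gel assays of LC3B lipid attachment suffer this when a soluble intermediate joins the product band.

Here a stable neighbour within 1 mDa would make a sulfur compound seem more persistent, and all three replicates would agree.

Clean-looking CHOS peaks can mask P-, Cl- or F-containing ions, so session one goes to fragmenting initial and final samples. Ahead of subformula filtering, I'll match measured differences to losses including those elements, starting at ±0.2 mDa, with decoys. Contradictions recurring above chance will trigger reassignment. Session two covers the series and isotopologue checks. Only then will I fit rates, reporting flagged peaks separately.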